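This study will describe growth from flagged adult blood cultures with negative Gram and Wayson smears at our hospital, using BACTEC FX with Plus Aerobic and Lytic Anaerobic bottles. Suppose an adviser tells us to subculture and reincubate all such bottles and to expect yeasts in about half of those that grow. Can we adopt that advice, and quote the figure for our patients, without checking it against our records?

We will adopt the bottle handling immediately, but the figure requires a local check. In this culture system, the two stains miss Candida albicans at least one time in ten and Staphylococcus aureus about one time in a hundred or less. Yeasts consequently supply around half of the missed isolates. That share is unproven for other laboratories, and also per patient, since persistent candidemia can contribute many isolates from one person.

The analysis will cover at least twelve months of flagged cultures. Each isolate will be classed by species as seen on Gram stain, seen only on Wayson, or missed by both. For each species, we will divide Gram misses by total isolates, and double misses by total isolates. We will then compare its share of double misses with its share of all positives, and repeat the calculations counting each patient episode once.

Only our episode counts will be quoted for patients. Pending those results, we will subculture and reincubate every double-negative bottle and rank C. albicans above staphylococci.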